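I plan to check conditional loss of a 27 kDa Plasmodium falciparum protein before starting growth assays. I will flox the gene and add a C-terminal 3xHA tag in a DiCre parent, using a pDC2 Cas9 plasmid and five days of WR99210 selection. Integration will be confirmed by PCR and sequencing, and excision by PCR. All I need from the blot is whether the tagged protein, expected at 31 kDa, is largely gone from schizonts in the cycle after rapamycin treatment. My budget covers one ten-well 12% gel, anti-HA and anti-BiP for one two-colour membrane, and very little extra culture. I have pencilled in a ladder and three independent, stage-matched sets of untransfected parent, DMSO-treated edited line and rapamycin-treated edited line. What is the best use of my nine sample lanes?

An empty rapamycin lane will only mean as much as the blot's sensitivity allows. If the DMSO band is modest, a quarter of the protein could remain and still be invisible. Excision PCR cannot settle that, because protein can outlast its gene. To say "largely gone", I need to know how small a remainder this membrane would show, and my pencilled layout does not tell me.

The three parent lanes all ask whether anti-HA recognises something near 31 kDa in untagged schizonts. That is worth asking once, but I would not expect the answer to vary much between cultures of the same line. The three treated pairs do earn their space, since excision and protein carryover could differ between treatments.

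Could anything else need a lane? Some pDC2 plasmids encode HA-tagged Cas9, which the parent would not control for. I cannot count on it disappearing after selection, and it would matter if my target ran near Cas9 or a large breakdown product, because a persistent band could make complete loss look partial. However, Cas9 is over 160 kDa and my protein is only 31 kDa. Even an unexpected small fragment would remain after rapamycin, so it could not imitate successful depletion. I do not need a lane for it.

The two spare parent lanes are better spent on dilutions of a DMSO lysate I will already have. Beside the ladder, I will load one parent, all three DMSO and rapamycin pairs, and one DMSO sample at 25% and 10% of its full load. I will judge the 31 kDa band against BiP, keeping both channels below saturation. If that band is absent from the parent, clear in DMSO and weaker after rapamycin than a visible 10% load, I can call the protein largely gone and start the growth assays.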